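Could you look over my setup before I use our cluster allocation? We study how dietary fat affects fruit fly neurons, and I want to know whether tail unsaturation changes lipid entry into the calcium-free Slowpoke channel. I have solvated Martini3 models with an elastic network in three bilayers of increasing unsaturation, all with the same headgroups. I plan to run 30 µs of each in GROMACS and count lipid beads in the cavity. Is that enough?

Give each bilayer a second condition in which water is kept out of the cavity. Slowpoke is a BK channel, and calcium-free BK usually dewets atomistically yet can stay wet in Martini3 with an elastic network. Your runs could show sparse entry and an unsaturation trend that disappears when the pore dries and takes up more lipid.

Remove the cavity water from the new copies. Give water beads a spherical flat-bottomed position restraint with a negative radius, setting all their reference coordinates to the centre of a pore-lining backbone ring. Try −1.1 nm first, then tune the radius and force constant until nothing but the cavity dries. Because the sphere is fixed, put backbone restraints of about 1 kJ/mol/nm² on all six systems and check alignment.

Split each condition's 30 µs among independent builds for error bars. Tally water, headgroups, tails and distinct lipids, then report the wet and dry trends separately. You can provisionally read them as describing an intermediate and the fully closed state.

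This advice rests on limited sampling of one channel, so check whether your own model stays wet. The dry runs will not reproduce the protein's closing motions.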